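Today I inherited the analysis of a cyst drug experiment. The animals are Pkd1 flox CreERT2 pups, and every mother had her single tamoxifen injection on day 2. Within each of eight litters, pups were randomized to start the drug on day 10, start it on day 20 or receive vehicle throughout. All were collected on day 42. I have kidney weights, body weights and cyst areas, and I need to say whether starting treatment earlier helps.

The tamoxifen went in on day 2 for everyone, and the ages that differ are the drug start dates. Had the induction days differed, I would need target-locus measurements for each, confirmed by a calibrated junction assay. Measured deletion through milk can sink to around 1% after the first week, making a late group look protected simply because fewer cells lost the gene.

Here, littermates shared a mother, a dose and an induction age, and were then randomized. Any remaining differences in deletion fall across the arms by chance, so I can do the usual analysis.

I will calculate kidney weight as a fraction of body weight and fit its logarithm against treatment arm, with litter as a blocking factor. Litter belongs in the model because it can account for most variation in disease. After checking residuals, I will report the early-versus-late contrast and each comparison with vehicle, with confidence intervals, then analyze cyst area likewise. My conclusion will concern the whole schedule, since starting earlier also means treating for longer.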